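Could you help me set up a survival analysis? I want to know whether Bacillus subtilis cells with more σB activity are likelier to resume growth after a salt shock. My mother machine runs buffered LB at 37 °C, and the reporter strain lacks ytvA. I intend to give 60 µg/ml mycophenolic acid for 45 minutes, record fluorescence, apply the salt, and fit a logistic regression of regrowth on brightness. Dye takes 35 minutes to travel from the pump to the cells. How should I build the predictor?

Move the salt shock several hours later first. At 45 minutes your predictor would largely reflect baseline variation, and a flat regression could wrongly suggest that σB offers no protection. Your dose of mycophenolic acid takes about 190 minutes to produce half its eventual signal, which then persists. Short priming suits 40 µM CCCP, whose transient response is halfway up in about 20 minutes.

Begin with a salt-free pilot lasting at least 10 hours, with frames every 10 minutes. Schedule the shock for when (mean − baseline)/(maximum − baseline) remains above about 0.9. If that allows seven hours, switch pumps at −35 and +385 minutes, giving arrivals at 0 and +420. Seven hours is only an extrapolation until your pilot confirms it.

Your predictor is each lineage's mean from +360 to +410, minus its pre-drug baseline. Check that the population trace is level there, and exclude lineages using only pre-shock frames.

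Include elongation rate in the regression, and run DMSO and ΔrsbP controls, because prolonged nucleotide depletion could change survival independently of σB.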